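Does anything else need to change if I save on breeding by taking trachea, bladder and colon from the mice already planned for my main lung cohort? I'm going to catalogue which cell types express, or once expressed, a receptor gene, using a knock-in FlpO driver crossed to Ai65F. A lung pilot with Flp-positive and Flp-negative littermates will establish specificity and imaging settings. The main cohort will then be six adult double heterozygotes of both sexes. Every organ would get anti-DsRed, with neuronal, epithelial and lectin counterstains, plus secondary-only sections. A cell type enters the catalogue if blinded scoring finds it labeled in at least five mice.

Suppose a cell type in the bladder or colon is red in all six mice. I would want that to mean the receptor locus had driven FlpO there at some point. Transient developmental expression is no problem, because the catalogue deliberately includes past expression. Autofluorescence and secondary antibody binding would appear in the secondary-only sections. Germline recombination would label nearly everything and be hard to miss.

That leaves tdTomato made without Flp, through low-level escape from the stop cassette, and off-target binding by the anti-DsRed primary. Either could be confined to a particular cell type, and antibody amplification could make a faint signal convincing. Secondary-only sections would miss both, since they omit the antibody that reveals them. Nor would blinding or the five-mouse threshold help, because an artifact built into the reporter or the tissue would recur in every animal. The Flp-negative littermates address exactly this risk, but only in lung, and a clean lung cannot vouch for urothelium, detrusor muscle or enteric neurons.

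If a cell type instead stays dark, it might express too little FlpO to recombine. That limits any catalogue of this kind, and I would read it as a list of positives anyway. Sharing animals does not worsen that limitation, and nothing described for the lung cohort should alter the other organs. The saving is sound, and the missing control can come from mice already being bred.

I would take all four organs from the main cohort and make one addition, which is to collect trachea, bladder and colon from the pilot's Flp-negative littermates that carry Ai65F, then give them the full stain and the same imaging and blinded scoring as the corresponding experimental tissues. If they are blank, the five-of-six rule stands unchanged. If a cell type is labeled in them, it should enter the catalogue only where the double heterozygotes show signal clearly beyond that background, and otherwise be recorded as unresolved.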